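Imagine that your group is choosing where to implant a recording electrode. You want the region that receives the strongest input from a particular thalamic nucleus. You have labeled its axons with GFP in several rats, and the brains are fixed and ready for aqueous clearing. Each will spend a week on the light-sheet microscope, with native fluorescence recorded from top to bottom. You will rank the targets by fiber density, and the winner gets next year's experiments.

A hasty ranking could send your electrode to whichever target was scanned earliest. GFP bleaches, and it also dims just sitting in the chamber, so ventral fibers slip below detection even with a gentle laser. More rats won't help, because each repeats the same bias.

So protect the signal before collecting it. Mix one gram of EDTP, sold as Quadrol, into ninety-nine grams of matching medium, and check the refractive index. Equilibrate the delipidated tissue in darkness at 25 °C, changing the liquid daily until it clears. Keep that same one percent in the mounting gel and the bath, or it will leach away. You should get brighter fibers that fade more slowly.

How well will that last a week? The evidence is mostly qualitative, so rehearse on neighboring slices with and without EDTP, including a pH-matched control. Subtract background, then divide final brightness by the equilibrated starting value. Keep exposure low, and reshoot your opening tile at the end. If its fibers are still there, you have better grounds for trusting the ranking.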